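Crystal violet staining is meant to measure how much bacterial film coats a vessel. You stain, extract the dye with ethanol and read the liquid's colour. But treated films can hold back extra dye, so a real increase stays behind in the vessel.

Geneticists estimating adaptation often exclude very common variants. Without recombination, those include mildly harmful mutations dragged along by beneficial ones. Excluding them hides this hitchhiking, and adaptation is overstated. The mechanisms and directions differ, but both methods omit a portion unlike the portion kept.

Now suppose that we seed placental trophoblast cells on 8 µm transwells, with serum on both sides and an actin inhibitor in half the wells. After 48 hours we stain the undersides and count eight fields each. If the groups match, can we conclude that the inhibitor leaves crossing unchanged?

Our count admits only cells that hold on, and the drug could alter holding on. Any that let go are omitted, like the unextracted dye or the excluded variants. We would underestimate crossing, perhaps more in treated wells, and miss an increase.

Carcinoma cells do cross and then drop off, and actin disruption can swell that population without changing underside counts. For trophoblasts this is a suspicion, so keep the lower wells. Count viable floating cells, fix and count the floor, and scale field counts to each surface's area. Compare underside, lower-well and combined totals. Until then, conclude only that similar numbers remain on the membrane.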